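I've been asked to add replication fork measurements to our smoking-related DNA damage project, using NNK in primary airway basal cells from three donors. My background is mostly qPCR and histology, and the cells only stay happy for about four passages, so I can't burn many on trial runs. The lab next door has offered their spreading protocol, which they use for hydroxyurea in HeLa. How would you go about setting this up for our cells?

Borrow their spreading and staining steps, but rethink the treatment. NNK needs cytochrome P450 activation, particularly by CYP2A13, and cultured basal cells often express little, so you could see nothing. I'd use NNKOAc, which esterases activate to give NNK's pyridyloxobutyl damage. Add MNU if you also want to model its methylation damage. If the project requires NNK itself, check CYP2A13 and CYP2A6 by qPCR and include it as an extra arm.

Learn spreading on the neighbors' HeLa cells while you freeze early aliquots from each donor. Then run one pilot in a single donor, trying roughly 10, 50 and 200 µM NNKOAc for an hour on coverslips, with EdU and gamma-H2AX staining. Stain one set immediately and others one and three hours after washout, since damage from drugs that need activation can lag behind exposure. Choose a dose that raises damage while leaving replication detectable.

For fibers, one well of a 12-well plate per condition is plenty. Use the same early passage for all donors, at 50 to 60% confluence. Give 25 µM CldU for 20 minutes, wash three times with warm medium, then give 250 µM IdU for 40 minutes with drug. Include vehicle and a positive control of 0.5 mM hydroxyurea during IdU. Their protocol may use hours of hydroxyurea after labeling, which measures fork degradation instead.

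NNKOAc may act fast enough for that schedule. If EdU falls only later in the pilot, give CldU, then drug for an hour, wash, and wait the shortest effective interval before IdU. The colors needn't touch then, so compare median lengths of each against vehicle with the same wait.

Resuspend in cold PBS at about 500 cells per µL, spot 2 µL, and lyse with 7 µL of spreading buffer for around five minutes before tilting. Fix in 3:1 methanol and acetic acid, and make spare slides so a failed stain costs no cells.

Measure 150 to 200 two-color tracks per condition blind (or that many of each color if you added a wait), comparing IdU/CldU ratios with vehicle, where you expect about 2. Run each donor twice if possible, but treat donors as your three replicates. If the ratio holds despite clear damage, adducts may be accumulating too slowly, so pretreat for two to four hours and compare absolute lengths. If that is also negative, try S1 nuclease fibers, since forks can skip lesions and leave gaps without slowing.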